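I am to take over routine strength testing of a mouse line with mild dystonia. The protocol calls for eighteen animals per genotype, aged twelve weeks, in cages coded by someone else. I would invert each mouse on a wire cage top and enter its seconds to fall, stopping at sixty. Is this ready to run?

Observer bias is the usual worry, but the coding covers that. What bothers me is that the entry says nothing about how the time was earned. Where two mechanisms yield one result, losing either can look harmless. Two enzymes clip the protein annexin A2, for instance, and inhibiting one leaves much the same band on a blot.

My second enzyme would be posture. Impaired mice can hang as long as controls, probably by keeping still, hooking their hind paws and winding their tails around the wire. I could pass a weak line as normal.

So it isn't ready, because equal times wouldn't exclude a large deficit at any sample size. I'll score movement, hooking and wrapping on video, and add a 3 mm rod about 60 cm above padding. Each mouse gets three 60-second trials, scored for falls, hindquarter lifting and travel, with reaching a post counted as success.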